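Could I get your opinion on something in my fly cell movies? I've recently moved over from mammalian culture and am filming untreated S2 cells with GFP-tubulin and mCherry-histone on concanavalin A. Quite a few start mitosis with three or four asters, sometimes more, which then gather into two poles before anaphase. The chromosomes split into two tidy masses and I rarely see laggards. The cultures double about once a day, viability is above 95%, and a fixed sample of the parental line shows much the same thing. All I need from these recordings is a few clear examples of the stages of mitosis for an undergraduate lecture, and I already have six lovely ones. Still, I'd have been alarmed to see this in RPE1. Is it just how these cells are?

Yes, that's just how S2 cells are. They commonly carry extra centrosomes, so they often enter mitosis with several asters and then cluster them into two poles, helped by the minus-end-directed kinesin Ncd. They are a standard model for studying centrosome clustering for exactly this reason. RPE1 cells keep tight control of centrosome number, which is why the same sight would rightly alarm you there.

Your tidy segregation, daily doubling and high viability all fit a healthy culture, and the fixed parental sample shows that the tags and imaging aren't responsible. There's nothing to troubleshoot, so go ahead with your six movies.

For the lecture, lead with the one closest to a textbook two-aster division, as students will expect exactly two centrosomes. If extra asters are visible, just mention that this line often has spares and gathers them into two poles, as many cancer cells do. Cells flattened on concanavalin A often fail to finish cytokinesis because they are stuck down so firmly, so check the ending of whichever clip you use for that stage. Showing tubulin in green and chromosomes in magenta will also help any colour-blind students follow along.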